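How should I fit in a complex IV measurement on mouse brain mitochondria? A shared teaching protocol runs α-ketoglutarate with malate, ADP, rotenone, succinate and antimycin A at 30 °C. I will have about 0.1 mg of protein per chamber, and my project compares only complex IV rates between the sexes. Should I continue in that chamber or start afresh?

Continuing does resemble a risky arrangement, in which leftover products slow a later reaction, much as oxidised sugar possibly clogs a reused glucose electrode. Indeed, α-ketoglutarate depresses succinate respiration despite rotenone, probably through oxaloacetate, so complex II comparisons need glutamate instead.

But that inhibition matters only if the electrons you count pass through complex II. Yours will enter at cytochrome c, downstream of the antimycin block, so it can't change your answer.

Carry on in the same chamber with the substrates unchanged. Reoxygenate if needed, add ascorbate and then TMPD, and record the rate. Finish with azide, and subtract the remaining chemical oxygen consumption as usual.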